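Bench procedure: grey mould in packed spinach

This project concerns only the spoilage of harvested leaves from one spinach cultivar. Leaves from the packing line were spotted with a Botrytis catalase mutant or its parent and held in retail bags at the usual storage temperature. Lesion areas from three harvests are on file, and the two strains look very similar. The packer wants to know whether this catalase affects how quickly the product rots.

Harvested leaves are themselves the product here. Detached leaves can mislead when they stand in for growing plants or other hosts, where hidden antioxidant defects may emerge. This project makes no such extrapolation, so the usual analysis applies.

1. Compare the strains' lesion areas, accounting for harvest and bag, because leaves stored together are not independent.
2. Give the difference with its confidence interval, since similar means alone cannot exclude a meaningful effect.
3. Report the conclusion for this cultivar under these storage conditions, because that answers the packer's question.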